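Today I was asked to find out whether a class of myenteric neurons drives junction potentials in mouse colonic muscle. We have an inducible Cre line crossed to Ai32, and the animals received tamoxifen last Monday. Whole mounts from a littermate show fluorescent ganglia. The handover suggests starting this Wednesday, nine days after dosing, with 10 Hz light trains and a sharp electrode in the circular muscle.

A flat muscle trace on Wednesday would tell me very little. Channelrhodopsin from this allele can take weeks to reach useful levels, and glowing ganglia do not prove that light brings anything to threshold. I will book the main experiment for three weeks after dosing at the earliest.

That figure comes from one dorsal horn driver, and gut neurons could differ. To find my own interval, I'll patch labelled neurons at several delays, measure their peak current at −70 mV during a 500 ms step, and plot the rise. All experimental animals will then share a delay at which brief flashes produce spikes.

The proposed train is another assumption. Even with expression since development, spinal interneurons range from failing at 2 Hz to following 10 Hz, and the contributions of cell type, lighting and preparation are unresolved. I'll count spikes per flash and measure jitter from rest at 0.1, 2 and 10 Hz, using the same optics and tissue preparation. Then I can move to the muscle with a rate I trust.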